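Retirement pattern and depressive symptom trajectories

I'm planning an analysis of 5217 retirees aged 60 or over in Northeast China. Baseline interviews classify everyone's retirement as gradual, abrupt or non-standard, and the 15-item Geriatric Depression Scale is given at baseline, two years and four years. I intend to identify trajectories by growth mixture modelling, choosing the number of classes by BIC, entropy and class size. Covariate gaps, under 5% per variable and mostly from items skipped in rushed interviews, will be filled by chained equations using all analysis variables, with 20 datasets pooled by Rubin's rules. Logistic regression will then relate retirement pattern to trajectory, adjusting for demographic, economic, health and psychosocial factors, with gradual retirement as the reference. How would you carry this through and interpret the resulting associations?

Your covariate gaps are unlikely to cause trouble. Imputation would mislead if people skipped items because of the unrecorded answers themselves, but rushed interviews make missingness at random plausible. With under 5% missing per variable, a departure would have to be severe to move the estimates much, and 20 datasets is reasonable.

Class assignment deserves a little more attention, because treating estimated membership as known tends to weaken associations. With entropy around 0.8 or higher, this should usually affect their size modestly and leave their direction intact. A bias-adjusted three-step analysis accounts for it.

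Some health and psychosocial factors could also be consequences of retirement, so adjusting for them may remove part of the association. This affects what the odds ratio means, and showing estimates before and after adding them will reveal by how much.

I would proceed as planned. Fit linear trajectories, since three waves support little more, using many random starts and full-information likelihood to retain people with missed visits. Choose classes by your criteria and check that the curves are meaningfully distinct. Fix that solution, include class membership and depression scores in the imputation, and fit the regression in each dataset, using a multinomial model if there are more than two classes. Pool the log odds ratios by Rubin's rules, then exponentiate. An odds ratio above one for abrupt retirement would mean higher adjusted odds of that trajectory, relative to the reference trajectory, than among gradual retirees. Report it as an association, since earlier depression or illness may have influenced how people retired.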